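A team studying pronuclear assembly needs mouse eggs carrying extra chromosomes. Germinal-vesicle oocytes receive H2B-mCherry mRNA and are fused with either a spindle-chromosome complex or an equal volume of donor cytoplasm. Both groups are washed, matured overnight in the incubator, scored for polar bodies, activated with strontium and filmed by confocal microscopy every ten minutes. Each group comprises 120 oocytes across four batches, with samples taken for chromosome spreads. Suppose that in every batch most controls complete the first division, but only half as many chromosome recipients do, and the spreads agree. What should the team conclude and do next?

A halving repeated in four batches is unlikely to be chance, and the spreads argue against polar bodies simply having been missed or having degenerated. Both groups experienced the mRNA, fusion and added volume, while strontium and filming came too late to explain the difference. The transferred complex therefore very probably impairs the first division.

The cause is less certain. Once inside, the donor chromosomes may join the host spindle, keep a spindle of their own or scatter, and poor attachments could sustain the spindle checkpoint. The complex also brings spindle proteins and cell-cycle regulators that plain cytoplasm does not match, so chromosome number alone cannot be blamed. Resolving this would be a separate project, however. The team needs extra chromosomes present when pronuclei form, and nothing in that aim requires them to pass through meiosis I.

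Doubling the starting number would restore the yield, but the oocytes that divide may preferentially be those that discarded donor chromosomes into the polar body. Overriding the checkpoint would risk further missegregation. Adding the complex after maturation avoids both problems, although one exit remains, because activation can expel chromosomes in the second polar body, or in an additional one formed over the donor spindle. Fusion itself might also activate some eggs early, which the cytoplasm controls and the films should help reveal.

The team should conclude that transfer at the germinal-vesicle stage compromises maturation, and move the fusion to metaphase II. Oocytes should receive the mRNA and mature overnight, and those with a polar body should then be fused with a metaphase II complex or matched cytoplasm. Both groups should be activated in strontium with about 5 µg/ml cytochalasin B to block polar body extrusion. Controls will then retain two chromosome sets and recipients four, a difference the existing spreads can confirm in the first batch.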